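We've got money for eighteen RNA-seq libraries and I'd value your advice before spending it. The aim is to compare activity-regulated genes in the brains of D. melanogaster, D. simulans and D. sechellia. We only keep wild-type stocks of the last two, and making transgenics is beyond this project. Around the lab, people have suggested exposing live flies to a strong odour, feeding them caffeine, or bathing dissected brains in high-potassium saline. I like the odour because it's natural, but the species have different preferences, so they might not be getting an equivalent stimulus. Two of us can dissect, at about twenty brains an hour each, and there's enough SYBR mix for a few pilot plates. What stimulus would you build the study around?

I'd build it around high potassium on dissected brains. It needs no transgenics, depolarises neurons throughout the brain, and comes closest to an equal stimulus across species. Odour responses differ, especially in sechellia, and are diluted in whole-brain RNA, while caffeine confounds the comparison with intake and detoxification. The trade-off is that you'll measure the response to artificial depolarisation, with some stress mixed in.

Use three species, two conditions and three biological replicates, with 15 to 20 brains per library, matched for sex, age and time of day. Run one complete replicate of six samples per day, which means up to three hours of dissection for two people. Rotate the species order, split each person's brains between conditions, and stagger treatments to keep the timing equal.

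As a starting point, rest brains for an hour in oxygenated saline, since dissection itself can induce activity genes. Then give 85 to 90 mM KCl for 90 minutes, replacing NaCl to preserve osmolarity and keeping about 2 mM calcium, and lyse immediately. Activity genes rise slowly in KCl-treated fly brains, so the customary hour tends to give a short list dominated by stress genes. Controls get identical transfers and time in normal saline.

Spend the SYBR before committing to libraries. In melanogaster, compare 60, 90 and 120 minutes of continuous exposure, since the peak may come later than 90. Measure hr38 and stripe against RpL32, with Hsp70 for stress, and include freshly dissected brains to reveal a raised baseline. Choose the earliest time giving reproducible, severalfold hr38 induction without stress dominating, then confirm it in the other two species, using primers that match all three genomes.

Map reads to each species' own genome and test the species by treatment interaction across one-to-one orthologues, with day in the model. Three replicates will mainly detect large differences, so freeze extra sets for validation.

If the pilot gives weak induction or mostly stress even at the later times, try picrotoxin on explants, which drives activity by removing inhibition. Odour is the better choice only if your real question is olfactory specialisation, and then I'd consider sequencing antennae.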